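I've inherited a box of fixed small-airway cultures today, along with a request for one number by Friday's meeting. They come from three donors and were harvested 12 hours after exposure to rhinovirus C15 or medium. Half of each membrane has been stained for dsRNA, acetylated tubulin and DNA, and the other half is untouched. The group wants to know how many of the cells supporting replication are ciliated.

Counting tufts would probably leave me short, because infection can scatter a ciliated cell's apical tubulin by now while FOXJ1 stays. I'll stain the spare halves with FOXJ1 added, call positive cells ciliated however bald they look, and log cilia in their own column. For each donor, I need ciliated infected cells over all scorable infected cells. Other groups' findings are mixed, so I'll check whether FOXJ1-positive cells lack tufts more often when infected than in neighbors or mocks. If they don't, those bald cells may simply be immature.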